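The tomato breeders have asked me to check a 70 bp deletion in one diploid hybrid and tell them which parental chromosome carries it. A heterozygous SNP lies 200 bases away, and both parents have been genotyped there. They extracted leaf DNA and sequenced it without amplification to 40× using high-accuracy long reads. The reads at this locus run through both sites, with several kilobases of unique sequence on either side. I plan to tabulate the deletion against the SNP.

Each of these reads comes from one native DNA molecule. An inherited heterozygous deletion is present in every molecule from one homolog and absent from every molecule from the other. Reading both sites on the same molecule should thus divide the data into two clean groups.

I know of a setting where expecting such a clean split does harm. In short-read data from amplified single cells, a read may extend only a few bases beyond a deletion junction. The aligner can misplace it or clip it wrongly, and it ends up counted as reference. There I would excuse one such read on the deleted haplotype, then fit a support threshold for each cell to hold back amplification chimeras.

Here, kilobases of unique sequence anchor both sides of the event. Each read plainly contains the 70 bases or lacks them, and no amplification step has introduced false junctions. The ordinary table is the right analysis, and I will make it as follows.

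1. I will select primary alignments with high mapping quality that span both sites and have a confident base at the SNP.
2. I will score each as deleted or intact and record its SNP allele.
3. I will fill in the two-by-two table, expecting all deleted reads to carry one allele and all intact reads the other, in roughly equal numbers.
4. I will view the locus in a genome browser to confirm the endpoints. If a read disagrees, I will examine its sequence and its other heterozygous sites before drawing a conclusion.
5. I will match the allele on the deleted reads to the parental genotypes.

If the groups separate as expected, the breeders will get the coordinates, the read counts and the parent of origin.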